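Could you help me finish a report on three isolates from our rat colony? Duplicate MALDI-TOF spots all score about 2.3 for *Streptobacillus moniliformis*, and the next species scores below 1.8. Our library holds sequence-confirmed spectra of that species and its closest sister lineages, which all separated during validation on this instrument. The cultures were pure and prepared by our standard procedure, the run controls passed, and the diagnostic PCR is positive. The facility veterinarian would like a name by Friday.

You can report all three as *Streptobacillus moniliformis*.

A high score can mislead when a library lacks the nearest relatives. A sister species then has nothing better to match and may pass the threshold even though distant relatives fail. It may share the PCR primer sites too, leaving only the genus established. Your library contains those close relatives, and you have shown that they separate on your instrument. They competed for these matches and clearly lost, so the usual reading applies.

1. Record the calibration and control results, and check that the spot positions correspond to the right animal numbers.
2. Apply your normal acceptance rules. Each isolate exceeds 2.0, its duplicates agree, and the next species is well behind.
3. Enter the PCR as supporting evidence. The species call rests mainly on the validated spectral match.
4. Write "*Streptobacillus moniliformis*, identified by MALDI-TOF" on the report, and file the scores, library version and validation reference with it. Laboratories have had mixed results in separating close relatives, so performance may not carry over between libraries. As you copy the version number, check that it is the one on your validation record.
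5. Send the report to the veterinarian now, so that colony management and staff precautions can follow the facility's usual procedure.
6. Store the isolates and spectra according to your routine retention policy.

These isolates do not need 16S sequencing, a housekeeping gene tree or a genome comparison, and a biochemical card would add no reliable confirmation. Save sequencing for a future isolate that gives conflicting spots, persistently low scores or nearly tied matches to two species. Nothing in the present results calls for holding the report until Friday.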